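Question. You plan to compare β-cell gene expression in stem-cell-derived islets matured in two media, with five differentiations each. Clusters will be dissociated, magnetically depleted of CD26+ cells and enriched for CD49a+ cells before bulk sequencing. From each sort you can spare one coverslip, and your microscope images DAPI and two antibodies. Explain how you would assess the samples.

Model answer. Cell identity here is inferred entirely from what an antibody picks out. Since different lineages share surface proteins, such selection can take in a second population, whose properties are then ascribed to the first. An antibody used to eliminate mouse neutrophils can also reduce eosinophils in allergic lungs, probably because they bear its target, and so exaggerates what neutrophils do.

Here any co-selected cells would have their RNA read as β-cell RNA. If one medium produced more of them, a change in composition would pass for gene regulation.

The particular candidate is the δ cell, which can stay with β cells during CD49a capture and approach a fifth of the sample. The reason is unsettled and experience varies among labs, so I would measure it in each sort. My antibodies would be against C-peptide and somatostatin, because glucagon, NKX6.1 or SLC18A1 would leave δ cells nameless.

I would plate thinly, so that neighbours don't appear double-positive, and score about 500 nuclei. C-peptide-only cells estimate β purity, and somatostatin-only cells give δ carryover. I would compare that carryover between media and, if it is substantial, include it as a covariate.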